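It seems safe to a plant immunologist that a crippled receptor will fail to trigger cell death. Yet some damaged RPS4 receptors still trigger it when overexpressed with their partner in tobacco leaves, possibly because excess offsets the defect. A protein expected to be ineffective may become effective in quantity.

**Exercise**

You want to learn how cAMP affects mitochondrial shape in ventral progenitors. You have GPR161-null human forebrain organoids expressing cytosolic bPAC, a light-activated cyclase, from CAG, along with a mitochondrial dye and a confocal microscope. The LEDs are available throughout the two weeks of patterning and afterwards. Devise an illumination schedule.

**Solution**

The design needs a highly expressed protein to leave one process alone, here cell fate, and high expression undermines such expectations. Being outside the cilium is this enzyme's handicap in inhibiting Hedgehog, and sustained output may overcome it, though that explanation is unproven. Lighting throughout patterning would deplete ventral progenitors, so you could mistake a difference between cell types for a mitochondrial response.

Prolonged cAMP reverses this mutant's ventral bias whether it arises in cilia, in the cytosol or through forskolin. Chronic cytosolic stimulation therefore counts as dorsalisation unless shown otherwise at that dose and duration. Pattern the organoids in darkness, preferably with the less leaky F198Y variant and 660 nm handling light. Then stimulate briefly before imaging. Brief exposure isn't proven neutral, so stain lit and dark siblings for NKX2.1 and NKX2.2, and compare mitochondria only in cells confirmed as ventral.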